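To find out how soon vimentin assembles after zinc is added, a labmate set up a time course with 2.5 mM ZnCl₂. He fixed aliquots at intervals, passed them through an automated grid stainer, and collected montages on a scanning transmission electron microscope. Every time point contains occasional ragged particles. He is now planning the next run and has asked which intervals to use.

Most people would first extend the incubation, but large zinc bundles may already be present. Stained grids can miss them, probably through losses during transfer and washing, whichever microscope reads the grid.

He should follow the reaction on glass instead. Mix 5 µL each of 10 µM vimentin and 5 mM ZnCl₂ on a slide, add a coverslip, and record wide fields by differential interference contrast for about 15 minutes, without rinsing or drying. Repeat with some FITC-labelled vimentin to confirm by fluorescence that the fibres contain protein. Reserve grids for NaCl-induced filaments.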